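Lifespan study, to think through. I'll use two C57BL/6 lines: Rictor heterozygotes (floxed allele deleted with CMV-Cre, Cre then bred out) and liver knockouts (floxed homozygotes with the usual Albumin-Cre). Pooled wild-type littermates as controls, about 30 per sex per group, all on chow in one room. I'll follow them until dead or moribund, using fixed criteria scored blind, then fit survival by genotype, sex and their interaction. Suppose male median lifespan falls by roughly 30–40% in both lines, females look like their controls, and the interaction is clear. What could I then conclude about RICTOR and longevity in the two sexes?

I first wonder whether a female cell experiences the same loss as a male cell. If females kept much more RICTOR, their normal survival would say little about their need for it. But Rictor is autosomal, and a heterozygous cell of either sex inherits one deleted copy, with no dependence on ongoing Cre activity. A hepatocyte carrying Albumin-Cre loses both copies early in life, and its remaining protein turns over long before old age. To explain my result, females would need both compensation from the single allele and substantial escape from liver deletion. That double coincidence seems unlikely, and RICTOR and AKT Ser473 blots in both sexes would check it.

I also wonder about pooling controls, since the lines may differ slightly in background and only one carries Cre. A 30–40% loss confined to males in both lines is far beyond what I would expect from that, especially as the heterozygotes are Cre-free. I can confirm it against each line's own littermates.

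I would conclude that RICTOR loss shortens life much more in males than in females in these chow-fed C57BL/6 mice. Males need both gene copies for a normal lifespan, and loss in the liver alone is enough to shorten it. Females tolerate both manipulations, although about 30 per group cannot exclude a modest effect. The result would not establish that males age faster, that the liver explains the heterozygote phenotype, or that extra RICTOR would extend life.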